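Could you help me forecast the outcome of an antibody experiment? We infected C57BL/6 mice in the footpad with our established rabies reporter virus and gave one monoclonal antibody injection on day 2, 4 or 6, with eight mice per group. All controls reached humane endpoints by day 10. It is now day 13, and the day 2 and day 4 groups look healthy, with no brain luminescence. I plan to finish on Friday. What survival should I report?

Your healthy mice are only nine to eleven days past dosing, and virus can rebound at two to three weeks. A single dose may merely postpone disease, even with intact immunity. Delay and protection both predict what you see today, so report only survival to day 13.

Above all, cancel Friday's finish. Deaths can come more than two months after infection, so keep survivors for months.

Meanwhile, image each footpad, spine and brain repeatedly. Virus can keep replicating in the foot while the brain looks clear, and new brain signal can precede illness by days. Measure antibody half-life and calculate the fraction remaining as 0.5^(days since dosing/half-life), remembering that rebound can begin with about half still present.

Add treated mice lacking adaptive immunity. If your intact mice rebound on the same schedule, host control has probably failed. At the end, test survivors' brains by quantitative RT-PCR.

Expect earlier dosing to do better, but results differ between labs, and relapse may not occur in your model. Check both by plotting long-term survival separately for each dosing day.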